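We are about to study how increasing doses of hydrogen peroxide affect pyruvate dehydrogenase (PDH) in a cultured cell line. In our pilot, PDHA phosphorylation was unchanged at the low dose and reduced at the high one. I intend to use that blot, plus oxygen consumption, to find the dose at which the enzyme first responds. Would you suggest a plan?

Define the threshold by catalytic rate, because PDH may already be inhibited at your low dose and is probably inhibited at the high one. Three cysteines in its E2 component, DLAT, undergo reversible oxidation that cuts activity whether phosphorylation holds steady or drops. Meanwhile, glutamine-driven respiration can climb, giving a second false impression of activation.

Seed every dish equally and use one exposure time, since cells destroy peroxide quickly. At each dose, purify mitochondria in buffer containing phosphatase inhibitors and no added reductant, which could reverse the inhibition. Assay PDH, correct for protein, and calculate percent inhibition as 100 × (1 − treated activity / untreated activity). The lowest dose giving a reproducible change is your threshold.

Confirm it in intact cells with five to ten minutes of carbon-13 glucose, looking for a lower ratio of labeled citrate to labeled pyruvate. Pair any oxygen measurements with glutaminase-inhibited wells.

Published experience is uneven and covers limited conditions, so use this series to verify that your line is inhibited at all.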